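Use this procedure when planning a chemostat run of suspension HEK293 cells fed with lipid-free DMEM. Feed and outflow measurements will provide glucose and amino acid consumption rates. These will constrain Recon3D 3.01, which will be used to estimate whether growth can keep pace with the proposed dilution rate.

The feed contains no lipid, so the model must make its own generic acyl groups, which this release cannot do.

1. Close sinks and demands, and allow uptake only of feed components and oxygen, because a default triglyceride source otherwise supports false growth.
2. Reversibly convert one each of palmitoyl-, stearoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA, to connect real acyl chains to biomass.
3. Make Rtotal, Rtotal2 and Rtotal3 interconvertible, since biomass requires all three.
4. Confirm growth, then compare the predicted rate with your dilution rate.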